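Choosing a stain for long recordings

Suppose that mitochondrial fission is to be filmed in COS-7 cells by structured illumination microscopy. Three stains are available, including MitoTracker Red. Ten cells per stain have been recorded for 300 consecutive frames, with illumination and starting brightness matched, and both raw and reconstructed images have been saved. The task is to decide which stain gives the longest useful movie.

The answer depends on how much fluorescence remains inside mitochondria. Light damages these organelles, and dyes such as MitoTracker Red can escape into the endoplasmic reticulum (ER), where they go on fluorescing. A whole-cell average counts this dye even after background subtraction. It may rise initially and can put the wrong stain first.

Segment mitochondria afresh in every frame by applying Otsu thresholding to a lightly smoothed copy. Check that early, middle and late masks retain dim mitochondria and omit ER, and stop where they fail. On unfiltered images, measure mean intensity in the mask (M), whole cell (C), cytoplasm beyond a slightly dilated mask (O) and cell-free background (B). Use averaged raw images if reconstruction rescales intensities.

Plot retention at frame n, [M(n) − B(n)]/[M(1) − B(1)], beside its counterpart for C. Rank stains by frames to 20% mitochondrial loss and by final retention. Separately, follow off-target signal as (O − B)/(M − B), and swelling as frames until mitochondrial width reaches 125% of its initial value. The mask and ratio are unvalidated conveniences, so confirm that slightly different thresholds preserve the ranking.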